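Warm citric acid can etch iron oxide nanoparticles, leaving dissolved iron and tiny fragments that barely heat in an alternating magnetic field. An iron assay counts them anyway, so the surviving particles seem to deliver too little heat per gram.

I've also been reading about mouse cheek tumors. Calipers close on muscle as well as tumor, inflating small starting volumes. Divide the final size by that baseline, and a tumor that has grown enormously appears to have grown only modestly.

Both ratios shrink because the denominator includes bystanders.

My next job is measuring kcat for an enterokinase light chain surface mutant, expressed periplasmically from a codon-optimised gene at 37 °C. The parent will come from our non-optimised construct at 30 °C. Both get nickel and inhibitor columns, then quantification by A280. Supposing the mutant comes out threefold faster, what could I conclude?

I too am dividing by a total, and anything idle within it will drag the answer down. A280 is my iron assay, and misfolded enzyme is probably my etched debris or muscle. More of it in the parent would make an ordinary mutant look improved, though I can't predict which batch will suffer.

I couldn't credit the mutation. Gene version and expression temperature alone can change apparent kcat that much, inhibitor column notwithstanding. I'll put the mutation into the non-optimised gene, express both at 30 °C with identical induction and purification, and judge the difference against the spread of independent preparations.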